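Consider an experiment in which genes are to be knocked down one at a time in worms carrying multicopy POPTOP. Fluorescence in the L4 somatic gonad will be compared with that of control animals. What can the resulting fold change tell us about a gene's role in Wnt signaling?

Each image contains reporter light plus background, so the fold change is

R = (knockdown intensity − background) / (control intensity − background).

Getting from R > 1 to "this gene is an inhibitor" takes two inferences. The first is that more light means more signaling. The second is that a gene whose loss increases signaling normally restrains it.

The first is an assumption, and it predicts R < 1 whenever an activator is impaired. Yet in this tissue, warmed temperature-sensitive mutants of the activator LIT-1 can give an R of two to three. A high R is therefore compatible with losing either kind of regulator.

Because results vary between labs, test that prediction in your own tissue and stage. Grow lit-1 mutants and wild type together, shift them identically, retain unshifted sets, and compare matching stages.

Separating the two kinds of regulator also takes evidence independent of the array, which nuclear GFP::POP-1 and cell fate supply. Report R as a reporter change, and propose a role only when localization and fate concur.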